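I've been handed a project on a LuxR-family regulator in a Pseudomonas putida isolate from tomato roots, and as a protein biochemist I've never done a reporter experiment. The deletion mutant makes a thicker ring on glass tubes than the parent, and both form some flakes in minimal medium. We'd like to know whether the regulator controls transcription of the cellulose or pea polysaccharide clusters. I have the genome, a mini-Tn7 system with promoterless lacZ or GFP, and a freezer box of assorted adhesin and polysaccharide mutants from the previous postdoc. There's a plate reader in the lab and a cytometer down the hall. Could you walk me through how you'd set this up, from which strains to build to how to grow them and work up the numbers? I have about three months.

I'd use lacZ in the parent and deletion, normalized to total protein, because flakes distort both OD and cytometry.

1. In weeks 1 to 4, clone about 500 bp upstream of each cluster's first gene. Integrate both fusions and a promoterless control into both backgrounds, giving six strains. Confirm insertion downstream of glmS by PCR and keep two clones each.

2. In weeks 5 and 6, pilot 3 mL minimal medium cultures, shaken at 30°C from OD600 0.05. Harvest whole tubes, including the scraped ring, at roughly 6, 12 and 24 hours.

3. Pellet, wash and sonicate in Z buffer. Follow A420 with 0.7 mg/mL ONPG, divide the linear slope by Bradford protein, and subtract the promoterless value.

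4. In weeks 7 to 9, repeat the best time point on four days. Report mutant/parent ratios with confidence intervals calculated on log values, counting each day as one replicate.

5. Use the remaining weeks for plasmid complementation and RT-qPCR confirmation. Showing direct control would also take a binding assay.

If flakes still spoil reproducibility, rebuild the pair in a verified nonflaking freezer mutant, but confirm in the original strains, since losing matrix can alter regulation. If neither promoter responds, delete the regulator in your lapA and polysaccharide mutants, as available, to see what the thicker ring requires.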